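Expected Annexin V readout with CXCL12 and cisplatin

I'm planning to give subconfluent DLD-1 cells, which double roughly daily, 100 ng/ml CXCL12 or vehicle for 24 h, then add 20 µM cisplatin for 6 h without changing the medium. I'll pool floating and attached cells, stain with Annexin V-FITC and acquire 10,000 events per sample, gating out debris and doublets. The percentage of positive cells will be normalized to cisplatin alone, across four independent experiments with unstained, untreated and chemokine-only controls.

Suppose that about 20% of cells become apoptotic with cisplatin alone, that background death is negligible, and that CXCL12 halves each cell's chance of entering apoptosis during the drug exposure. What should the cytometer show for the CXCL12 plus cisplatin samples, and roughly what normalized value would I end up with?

I start from the fact that the cytometer reports a fraction. If each cell's chance of apoptosis falls from 20% to 10%, the positive fraction should follow, unless something changes which cells get counted.

Could CXCL12 distort that by stimulating division? Extra growth during the first 24 hours only changes how many cells meet the drug, which cancels in a percentage. What matters is dilution by survivors dividing during the six-hour exposure. With daily doubling, they could increase by about 19%, giving roughly 17.4% and 8.5% positive cells, a ratio of 0.49. Even if CXCL12 doubled the division rate, the ratio would only fall to about 0.42. Cisplatin slows cycling, so I expect the real bias to be smaller.

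I also wonder about harvesting. Losing detached cells would undercount death, but you pool them. Rough detachment could add positives to both groups and pull the ratio towards one, but you've assumed negligible background, and the untreated samples will check that. Six hours is early for this much cisplatin-induced apoptosis, but I'm taking your 20% as given and as Annexin-positive by harvest.

I'd expect about 10% Annexin V-positive cells with CXCL12 plus cisplatin, or roughly 1,000 per 10,000 gated events, against 2,000 with cisplatin alone. The positive population should be about half as large at similar brightness, giving a normalized value of about 0.5, or 50% of cisplatin alone.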